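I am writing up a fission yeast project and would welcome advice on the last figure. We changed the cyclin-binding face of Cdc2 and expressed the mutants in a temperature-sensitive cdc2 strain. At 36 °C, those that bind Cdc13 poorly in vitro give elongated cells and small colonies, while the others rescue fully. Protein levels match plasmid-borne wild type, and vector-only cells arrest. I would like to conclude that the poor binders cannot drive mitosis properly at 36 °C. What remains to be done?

You need to see what the mutants do when they are the only Cdc2 in the cell. Your host's kinase may be inactive at 36 °C yet still hold cyclin. Plasmid-borne wild type would win enough Cdc13 from it, while a weak binder that could manage alone might not. Neither matched levels nor the vector arrest rules this out, so even adding "at 36 °C" does not make your conclusion safe.

First, build a cdc2 deletion strain covered by a counterselectable plasmid, and exchange that plasmid for your existing constructs. A tightly repressible chromosomal promoter is an alternative, and it lets you examine mutants that cannot sustain life. Use a tag or size difference to show by blot that the resident kinase has gone.

Second, carry the whole panel across unchanged. Resident protein can cover up defects when a protein forms dimers or larger assemblies with itself, and retesting the full rescuers saves you assuming anything about that. Try to include a partly impaired mutant with normal cyclin binding, which ought to behave alike in the two strains.

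Third, test at both 25 °C and 36 °C. Improvement seen only in the cooler culture could simply mean that the mutant is heat sensitive.

Fourth, measure length at division and any kinase activity in the new strain, because those readouts are open to the same distortion as colony size.

Finally, set the strains side by side at 36 °C. If only the poor binders improve, put the temperature-sensitive protein back and see whether they elongate again. If they remain impaired without it, your conclusion stands.

Experience elsewhere is mixed, and an allele whose product is degraded or releases cyclin would not compete, so your own comparison must settle this. Meanwhile, the legend should say "complements poorly in the temperature-sensitive background" and mention competition as a possible explanation.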